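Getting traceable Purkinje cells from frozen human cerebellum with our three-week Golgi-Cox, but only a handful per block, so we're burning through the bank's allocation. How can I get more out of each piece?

If you impregnate at room temperature or warmer, your best gain is probably from chilling. Thawed, unfixed brain digests itself while the stain soaks in, and keeping it near 0 °C can give several times more neurons. Orientation matters too. Purkinje arbors are flat, so cut both slabs and sections perpendicular to the long axis of the folia, or most impregnated cells get sliced into fragments.

1. Divide each block into 3 mm slabs, aligning each to its own folia. Trim deep white matter, and cut while still frozen so the remainder never thaws.
2. Thaw slabs directly in at least 20 volumes of chilled Golgi-Cox solution. Keep them dark in ice water (or failing that at 4 °C) for about 30 days, since cold slows filling. Renew with chilled solution after 24 hours, then weekly.
3. Section at 150 to 200 µm and keep everything in order, including the outer sections. Check the first few for full fans and adjust the angle.
4. Cold may leave distal dendrites unfilled, so compare a sister slab stained your usual way, counting fully traceable cells per millimetre of Purkinje layer.

If cold, well-oriented slabs still show few cells, freezing damage is the likely limit, and longer incubation won't repair it. Ask the bank for formalin-fixed, never-frozen cerebellum, often available from the same donors, and pilot Golgi-Kopsch, which is established for human Purkinje cells. Analyse the two methods separately.

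If you mainly need counts, soma size or proximal dendrites, calbindin immunostaining on thick fixed sections gives far more cells, though overlapping arbors hinder full tracing. It also shows whether a donor has lost Purkinje cells before you commit more tissue.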